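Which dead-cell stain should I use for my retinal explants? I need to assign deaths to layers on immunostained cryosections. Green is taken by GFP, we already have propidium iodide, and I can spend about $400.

I'd use a red or far-red TUNEL kit on the sections. The signal is nuclear, so it is easy to assign to layers, it survives immunostaining, and it doesn't depend on dye penetrating the explant. Small kits can be found within $400, though prices vary. Your propidium iodide isn't fixable and can move into previously live nuclei during processing, so keep it for checking spare explants live.

Fix in 4% PFA for 30 to 60 minutes, sink in 30% sucrose, and cut 12 µm sections. Permeabilize with 0.2 to 0.3% Triton, run the TUNEL reaction for about an hour at 37 °C, then immunostain and add DAPI. Skip proteinase K, which can damage your antigens and GFP. Choose a kit with directly labeled dUTP, since the copper in some click kits quenches GFP. A hydrophobic pen ring keeps volumes small and stretches the kit.

The alternatives suit slightly different questions:

- A fixable amine-reactive dye, such as LIVE/DEAD Fixable Far Red, is better if you specifically want loss of membrane integrity. Start at 1:1000 for 30 minutes in protein-free buffer, then wash and fix. Confirm on a killed explant that it reaches every layer.
- Cleaved caspase-3 antibody is useful for identifying apoptosis, particularly in ganglion cells, but misses much photoreceptor death, which is often caspase-independent.

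On the first run, include a DNase-treated section as a positive control, a section without enzyme, and a freshly fixed retina as baseline. Count positive nuclei separately for each nuclear layer, per unit area or retinal length, in three or four sections per explant. Stay about 200 µm from the cut edges, where dissection kills cells. Expect some ganglion cell death even in healthy controls, because making the explant severs their axons.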